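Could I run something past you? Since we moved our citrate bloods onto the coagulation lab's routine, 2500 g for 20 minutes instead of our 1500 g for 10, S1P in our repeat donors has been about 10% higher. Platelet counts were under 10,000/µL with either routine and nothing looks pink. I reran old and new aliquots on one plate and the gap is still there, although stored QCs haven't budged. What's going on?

Most likely it's the longer, harder spin itself. Once platelets are cleared, as yours are, spinning citrate blood at 2,000 g or more for 20 minutes can raise S1P slightly, possibly because tightly packed red cells release it. This doesn't hold in every lab, so check it with paired tubes. Your rerun and stable QCs make assay drift or storage loss unlikely.

The next candidate is longer spent warm before the plasma comes off. Coagulation labs usually hold and spin tubes at room temperature, and red cells keep exporting S1P in any queue, without haemolysis. Platelet release during transport or spinning is also possible, since a low final count doesn't show what platelets released beforehand. Slight haemolysis, too faint to see, comes last. Also confirm that the tubes and fill volumes are unchanged, because liquid citrate dilutes the plasma.

To separate these, take four tubes from each of five or six donors. Run both spin settings immediately at the same temperature, hold the third tube for the coagulation lab's usual delay before your old spin, and send the fourth through their full routine. A difference between the immediate pair implicates the spin, while a rise in the held tube implicates waiting. If only the fourth rises, check transport and centrifuge temperature. Platelet factor 4 and free haemoglobin can help identify the cell responsible, though normal haemoglobin doesn't exclude release from intact red cells.

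If it's the spin, return to 1,500 g for 10 minutes, which already cleared platelets adequately. If it's waiting or transport, hand-carry tubes, spin within 30 minutes and remove plasma promptly. For existing data, include routine as a covariate or convert using the geometric mean ratio from paired tubes, and avoid reading changes across the switch as biological.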